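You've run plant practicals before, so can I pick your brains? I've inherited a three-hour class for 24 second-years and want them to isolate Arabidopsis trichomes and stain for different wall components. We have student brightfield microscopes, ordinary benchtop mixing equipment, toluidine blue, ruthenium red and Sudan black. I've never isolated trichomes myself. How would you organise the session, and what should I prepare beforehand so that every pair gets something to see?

I haven't run practicals myself, but I'd have the pairs vortex trichomes off leaves, with a backup batch ready. Sow about 60 Col-0 plants five weeks ahead, avoiding glabrous lines. Rehearse the week before and keep those trichomes in 50% ethanol, rinsing before use.

Each pair needs about 1.5 g of leaves, 15 ml of PBS with 50 mM EGTA (pH 7.5) and 50 mg of roughly 70 µm glass beads in a 50 ml tube. Vortex four times for 30 seconds, pour through a tea strainer, then catch the trichomes on a 100 µm cell strainer and rinse well. If vortexers are scarce, magnetically stir one class batch for 30 minutes. Gently stirred trichomes need about an hour in toluidine blue, probably because less damaged cells admit dye slowly, so stir before class and start that stain first. The other two stains need no extra time.

Use 0.05% toluidine blue for 5 minutes on vortexed trichomes (acidic polymers turn purple), 0.02% ruthenium red for 10 minutes (pectin turns pink), and filtered 0.1% Sudan black in 70% ethanol for 20 minutes (cuticle turns grey to blue-black, often faintly). Rinse the first two in water and Sudan briefly in 50% ethanol. Keep an unstained control.

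Allow 20 minutes for briefing, 40 for isolation, 45 for staining, 50 for microscopy and 25 for discussion. Have students check a drop before staining so you can hand out backup early. Washing loses the most material, so do it in the strainer and transfer with cut pipette tips.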